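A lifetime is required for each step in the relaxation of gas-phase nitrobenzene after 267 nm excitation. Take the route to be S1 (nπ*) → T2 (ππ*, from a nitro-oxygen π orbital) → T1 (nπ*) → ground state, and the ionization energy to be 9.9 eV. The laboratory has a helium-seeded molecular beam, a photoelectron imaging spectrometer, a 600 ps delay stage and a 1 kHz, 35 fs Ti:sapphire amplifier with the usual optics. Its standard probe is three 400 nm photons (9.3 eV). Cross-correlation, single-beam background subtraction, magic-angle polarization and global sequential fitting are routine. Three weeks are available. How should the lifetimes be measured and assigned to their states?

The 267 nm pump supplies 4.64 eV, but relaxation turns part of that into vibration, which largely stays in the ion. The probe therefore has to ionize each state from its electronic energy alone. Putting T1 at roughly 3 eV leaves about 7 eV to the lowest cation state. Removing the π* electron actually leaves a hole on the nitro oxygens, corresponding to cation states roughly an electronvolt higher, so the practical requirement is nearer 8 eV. Does that estimate carry over to T2? S1 and T1 share a lone-pair hole, but T2 has an oxygen π hole and ionizes to a different cation state. If that state lies higher at T2's geometry, the margin could vanish, and a fit would omit the step without warning. Estimates this rough cannot decide the matter. On the sparse experimental evidence so far, this probe can make nitrobenzene's T1 seem to form in under a picosecond, while non-ionizing methods show a further step of several picoseconds. An unreachable cation state is a possible cause, though unproven.

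Pair the photoelectron scans with broadband transient absorption in an alkane, pumped at 267 nm and run first. Sample both densely over the first few tens of picoseconds, then out to 600 ps, and look for a decay matched by a rise in another band. Calculate each state's gap to its own cation state, at the excited state's geometry, before labelling any fitted component. If a step appears only in absorption, assign it provisionally to T2 and report it as a solution lifetime, leaving the gas-phase value open.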